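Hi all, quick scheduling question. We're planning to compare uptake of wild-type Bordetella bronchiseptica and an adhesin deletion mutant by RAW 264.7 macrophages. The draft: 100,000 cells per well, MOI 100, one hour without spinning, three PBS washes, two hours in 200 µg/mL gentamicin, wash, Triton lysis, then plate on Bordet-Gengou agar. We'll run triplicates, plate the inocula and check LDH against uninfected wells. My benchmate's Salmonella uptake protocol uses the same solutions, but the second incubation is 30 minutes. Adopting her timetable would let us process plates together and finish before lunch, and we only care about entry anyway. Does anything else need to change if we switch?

A colony on Bordet-Gengou agar represents a bacterium that stayed through the washes and survived gentamicin and lysis. It counts as internalised only if the drug killed essentially everything outside the macrophages. The second incubation is that killing step, so caring only about entry does not make it dispensable.

Is thirty minutes enough? Your benchmate's protocol supports that for Salmonella at most. Aminoglycoside killing depends on the organism as well as the dose, and B. bronchiseptica tends to be less susceptible. The concentration is high, but nothing here shows that it works in a quarter of the time.

How much survival would matter? Each well receives ten million bacteria. If one percent remain attached after washing and one percent of those survive, they contribute a thousand colonies' worth of apparent uptake. Those figures are illustrative, but the bias would follow attachment, which is exactly what an adhesin deletion is likely to change. Extra wild-type survivors on the surface could then pass for better entry.

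The existing controls would not reveal this. Inoculum plating covers unequal dosing, and LDH covers macrophage damage that could admit gentamicin. Washing removes loose bacteria but leaves adherent ones. None of these measures extracellular killing.

There is a fair argument for the shorter incubation, since it leaves less time for intracellular death or growth to blur the entry count. That advantage only helps once the outside bacteria are dead, however, and sharing a plating session is a small gain beside a potentially false phenotype.

Before switching, run one kill test without macrophages. Expose both strains at the full inoculum to 200 µg/mL gentamicin in the infection medium, sample at 30 minutes and two hours, wash away the drug and plate. If both leave negligible survivors at 30 minutes relative to your lowest expected uptake count, adopt her timetable with nothing else changed. If only two hours achieves that, keep your draft and plate after lunch. If neither does, establish killing with another agent, such as polymyxin B, before comparing uptake.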